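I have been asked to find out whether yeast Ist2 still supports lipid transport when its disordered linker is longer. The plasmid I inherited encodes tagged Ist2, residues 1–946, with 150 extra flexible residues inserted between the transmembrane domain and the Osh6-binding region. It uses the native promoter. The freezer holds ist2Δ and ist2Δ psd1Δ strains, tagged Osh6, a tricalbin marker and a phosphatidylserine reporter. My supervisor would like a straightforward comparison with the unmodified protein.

A phenotype from a redesigned tether only tells me about the design if the protein is present and properly placed. With Ist2, that becomes doubtful when an anchor is removed. The long linker seems to need holding at both ends, and without that the protein can turn faint or collect in apparent aggregates.

Does that apply to my plasmid? It still has the transmembrane domain, and it runs through residue 946, so it keeps the plasma-membrane-binding end too. Nothing is left hanging. Ist2 can tolerate considerable extra length when both anchors are present, and this insertion does not crowd the binding region against the ER. I have no reason to add an anchor or move the binding region onto another protein. I'll use the plasmid as it is.

First, I'll transform ist2Δ cells, so that endogenous Ist2 cannot hide a defect by dimerizing with my version. I'll image several transformants next to unmodified Ist2 and look for peripheral patches overlapping the tricalbin. What is known about anchoring comes from this one tether, and labs don't all agree, so those pictures will be my own check.

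Second, I'll score Osh6 at the cortex. A binding-site mutant will provide the baseline, since a cytosolic pool of Osh6 is normal.

Third, I'll follow the phosphatidylserine reporter with the long version, unmodified Ist2 and an empty vector.

Fourth, I'll spot ist2Δ psd1Δ cells carrying each of those plasmids on medium with and without ethanolamine.

If everything matches the unmodified protein, I'll report that the extra length is tolerated. If localization is normal but recruitment or transport falls, I'll report an effect of the insertion and say which step it affects.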